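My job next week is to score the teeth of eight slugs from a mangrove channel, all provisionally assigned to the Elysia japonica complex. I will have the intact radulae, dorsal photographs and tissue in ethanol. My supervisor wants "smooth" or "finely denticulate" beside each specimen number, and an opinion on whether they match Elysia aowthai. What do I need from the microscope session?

My first thought is eight pictures of eight active teeth, but that could manufacture two groups out of one. E. aowthai can have both edge types within a single radula. I am tempted to ignore the descending teeth as worn, yet one of those can show denticles when the active tooth doesn't. The evidence for that pattern is slim, and wear is only one guess at why edges differ. I will have to see what this population does.

So I need scanning electron microscopy, with the radulae dried and gold-coated, at 15 kV. I'll map each at low magnification, then compare active and descending edges. One convincing denticulate tooth tells me that the slug makes denticles. The ones that look smooth will take longer, because I must go over every clean, intact edge I can see in both limbs and log which I covered.

I'll add a "both" column, backed by images and tooth positions. For the identification, I'll compare tooth tips, pericardium, dorsal sinuses and DNA, and exclude no specimen on denticles alone.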